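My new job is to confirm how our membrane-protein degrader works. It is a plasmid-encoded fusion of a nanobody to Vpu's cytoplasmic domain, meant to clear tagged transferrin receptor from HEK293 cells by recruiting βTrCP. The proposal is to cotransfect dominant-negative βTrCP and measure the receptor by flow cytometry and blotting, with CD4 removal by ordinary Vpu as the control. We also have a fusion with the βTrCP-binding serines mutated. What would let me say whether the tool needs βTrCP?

A rescue would be encouraging, but I couldn't use a failure to reject the mechanism. This dominant negative can restore CD4 while leaving another βTrCP-dependent effect of Vpu untouched, and it sometimes misses tetherin degradation too. Our fusion could well inherit that behaviour. A good CD4 control won't protect me from discarding the right ligase, and I can't rely on a titration to settle things.

So I'll add two separate arms: MLN4924 at 1 μM for 24 hours, and dominant-negative Cullin1 at 100 ng per 35 mm dish. Each gets dishes with and without the fusion, vehicle or empty vector, and the CD4 control. If both restore CD4 and neither restores the receptor, SCF ligases become a low priority. Otherwise I keep pursuing βTrCP, especially if the Cullin1 construct rescues where the βTrCP construct doesn't.

Neither arm names the F-box protein. For that I'll knock out βTrCP1 and βTrCP2 together and sequence every allele. Getting rid of all the βTrCP2 may be difficult, so a little remaining degradation could mean either leftover protein or another route.

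Then I'll put each paralog back on its own. Vpu mainly uses βTrCP2 against CD4 and tetherin, so restoring only βTrCP1 could hand me a second misleading negative.

The serine mutant is supporting evidence. I'll compare it with the intact fusion in parental, knockout and add-back cells. Their difference should close in the knockout only if the mutation changes nothing else that matters. It can also cost Vpu its AP-1/AP-2 binding, so I won't treat a lingering gap as proof of a bad knockout or a second ligase.

I'll order the inhibitor, the Cullin1 plasmid and guides for both genes, and report the tool as βTrCP-dependent if receptor clearance largely disappears in the knockout and returns with add-back.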